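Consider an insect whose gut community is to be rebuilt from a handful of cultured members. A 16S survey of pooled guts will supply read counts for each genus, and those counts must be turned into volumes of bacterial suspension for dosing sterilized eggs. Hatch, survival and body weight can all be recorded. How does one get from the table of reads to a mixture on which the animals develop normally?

Start with what produces a read. If taxon i has n_i cells, each carrying t_i templates recovered with efficiency e_i, its expected share of reads is

p_i = n_i t_i e_i / Σ(n_j t_j e_j).

For DNA, the templates are gene copies, including those in dead cells. For RNA, they are rRNA molecules. The weights differ, so one gut can give two profiles, and which lies nearer to cell numbers is unsettled.

Next, rescale over the chosen strains, so that f_i = p_i / Σp_chosen. If every suspension has the same density and the total volume is V, strain i contributes v_i = f_i V. Any weighting in the reads has now become a real difference in live cells delivered.

The host responds to that difference. In onion maggots, RNA-like proportions reduce survival to around a quarter of normal, below even the germ-free level, whereas DNA-like proportions sustain it. Avoiding dead cells is thus a poor reason to choose RNA, and DNA is the default for p_i.

The relation between the profiles differs among labs, and DNA's advantage is unproven in other hosts, which leads to these steps.

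1. Obtain both templates from the same few gut pools, using one lysis method.
2. Compare dominant and rare taxa at equal read depth, and calculate f_i from each profile.
3. Prepare only the DNA recipe if the two agree, and both if they don't.
4. Grow the host's isolates separately, adjust them to a density based on plate counts of the feeding substrate, and combine the volumes v_i.
5. Dose sterilized eggs equally, and rear natural-community and germ-free controls. The first sets the target, and survival below the second reveals harm.
6. Measure survival and weight. Hatch can remain normal under a harmful mixture, so it cannot decide the matter.

Keep the recipe that matches the natural community on both measures. If none does, alter the ratios or strains and repeat the rearing.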